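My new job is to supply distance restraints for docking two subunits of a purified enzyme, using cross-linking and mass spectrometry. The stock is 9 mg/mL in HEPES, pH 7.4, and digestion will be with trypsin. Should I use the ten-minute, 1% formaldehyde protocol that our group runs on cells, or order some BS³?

Either way, I'll learn only where things lay after the reaction, and molecules can shift while being tied down. Plausibility won't protect me. In routinely fixed sea urchin embryos, the right tissue stains for Ephrin even though the projections carrying most of that protein are gone. My equivalent would be sensible-looking links from damaged complexes, with enough accidental contacts to suggest a false interface.

Cells probably tolerate 1% formaldehyde because crowding restrains their proteins. Purified proteins can aggregate in it within ten minutes. At 0.1% I'd have about 20 minutes, but fewer links. I'll order BS³, which at 1-10 mM preserves overall shape for up to an hour. I'll start with 1 mM, freshly dissolved, quench after 30 minutes with 20 mM Tris, pH 8, and digest only once its X-ray scattering matches untreated enzyme.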